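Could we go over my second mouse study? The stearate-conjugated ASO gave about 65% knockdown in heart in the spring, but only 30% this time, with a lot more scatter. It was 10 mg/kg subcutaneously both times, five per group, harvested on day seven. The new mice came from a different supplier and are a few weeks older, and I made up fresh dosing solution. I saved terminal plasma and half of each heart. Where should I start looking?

Start with the dosing solution and how much reached each mouse. A weak solution would explain the lower mean, while aggregation or leaky injections would also explain the scatter. Measure any leftover solution by A260, before and after a hard spin, since stearate conjugates can aggregate and stick to plastic. Check the calculation against spring, including salt and water corrections and current body weights. If the powder was a new lot or stored for months, confirm the intact conjugate by LC-MS.

Next, plot the individual animals. Two nonresponders among three good responders suggests missed doses, while a shift in all five points toward the solution or the cohort. Look at the controls and raw reference-gene Cts too, because a noisy baseline can distort knockdown with five per group. Rerun spring RNA alongside the new samples if you have it.

The most informative experiment is to measure ASO in the saved hearts by hybridization ELISA or LC-MS, with standards in blank heart homogenate, and plot it against knockdown. Powder each piece frozen so that drug and fresh RNA measurements come from the same material. Low levels that track poor knockdown indicate dosing or distribution. Levels comparable to spring indicate the RNA assay or a different biological response, though without spring tissue you can only compare within this study. Keep the plasma for now, as day-seven drug levels will be very low and say little about the dose delivered.

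The mice are my last suspect. A few weeks of age alone is unlikely to halve the effect, but check the substrain, sex and weights. If the strain differs, check the target site for a variant.

If that doesn't settle it, dose mice from both suppliers, age-matched and with their own vehicle controls, from one verified solution. Inject about 5 to 10 mL/kg, pause before withdrawing the needle, take a bleed at around two hours, and save liver and kidney.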